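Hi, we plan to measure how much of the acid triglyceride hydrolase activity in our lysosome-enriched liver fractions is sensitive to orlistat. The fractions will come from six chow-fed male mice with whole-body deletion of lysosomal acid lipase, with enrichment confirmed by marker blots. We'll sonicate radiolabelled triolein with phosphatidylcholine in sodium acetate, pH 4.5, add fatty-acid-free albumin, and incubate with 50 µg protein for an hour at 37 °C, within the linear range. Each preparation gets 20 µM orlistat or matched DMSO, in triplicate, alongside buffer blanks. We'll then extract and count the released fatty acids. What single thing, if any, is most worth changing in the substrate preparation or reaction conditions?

Your counts will measure labelled fatty acid released from triolein, and the result is the proportion of that release lost with orlistat. Deleting lysosomal acid lipase removes the main activity at pH 4.5, so the first concern is that there might be too little left to inhibit. However, having a linear range under these conditions implies measurable turnover, and your buffer blanks account for free fatty acid in the tracer, spontaneous hydrolysis and triolein carried through the extraction.

Low counts could also come from the fractions themselves. Lysosomes from these mice store triglyceride and cholesteryl ester, which can dilute the label or offer a competing surface for the enzyme. That could seriously distort absolute activity or a comparison with wild type. Your comparison is within each preparation, though, so both arms carry the same lipid and the dilution should largely cancel in the ratio.

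The stored lipid might also take up orlistat and make a sensitive enzyme look resistant. Guessing at a 200 µl reaction with a few hundred nanomoles of total lipid, you would have 4 nmol of inhibitor, or around one mole percent. That is a generous dose for a covalent inhibitor that normally works at lipid interfaces, even allowing for some binding to albumin. Inhibition should also develop early in the hour, leaving little product formed beforehand.

Other lipases carried into an enriched fraction could contribute counts, and orlistat inhibits many of them. This would matter if you were assigning the activity to a particular enzyme or to the lysosomal lumen, but they are legitimately part of the acid activity in your fractions. Likewise, adding detergent or anionic lipid might raise the rate, but could change which enzymes you measure. Phosphatidylcholine-emulsified triolein with albumin as the acceptor is a suitable substrate.

I see little risk that these conditions would materially misstate the orlistat-sensitive share, so I would change nothing. Run it as planned and express the result as blank-corrected percentage inhibition for each mouse.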